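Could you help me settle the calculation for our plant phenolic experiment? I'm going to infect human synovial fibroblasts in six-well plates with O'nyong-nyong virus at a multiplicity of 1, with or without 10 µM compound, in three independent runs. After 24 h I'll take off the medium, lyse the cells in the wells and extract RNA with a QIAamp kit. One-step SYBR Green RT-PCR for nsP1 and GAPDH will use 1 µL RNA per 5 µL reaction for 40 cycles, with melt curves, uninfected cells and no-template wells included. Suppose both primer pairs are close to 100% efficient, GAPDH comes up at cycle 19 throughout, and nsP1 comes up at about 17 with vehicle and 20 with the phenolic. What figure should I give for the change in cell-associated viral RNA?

With both primer pairs close to 100% efficient, each cycle represents a doubling, so the ΔΔCt method applies. GAPDH is steady at 19, which indicates comparable RNA input and gives you a stable reference.

For vehicle, ΔCt is 17 − 19 = −2. For the phenolic, it is 20 − 19 = +1. The ΔΔCt is therefore 1 − (−2) = 3, and the relative amount of viral RNA is 2^(−3) = 0.125.

With this much viral RNA being handled, it is natural to wonder about carryover between samples. To affect the answer, though, it would have to rival a signal that appears at cycle 20. Trace contamination typically comes up at around cycle 30 or later, which is roughly a thousandth of your treated signal and would move its Ct by far less than pipetting scatter does. Even transferring a thousandth of a vehicle sample into a treated one would add less than 1% to it. Contamination heavy and widespread enough to matter would show as an early nsP1 product in your uninfected or no-template wells, so it is no reason to adjust this calculation.

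Work out ΔΔCt separately for each of the three runs against that run's vehicle control, averaging any technical replicates first. Calculate the mean, spread and statistics on the cycle scale, then convert to fold change. Since your Ct values are approximate, a rounded figure is appropriate.

You should report about an eightfold reduction in cell-associated viral RNA at 24 hours, normalized to GAPDH. That is about 12.5% of the vehicle level, or a decrease of roughly 88%.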